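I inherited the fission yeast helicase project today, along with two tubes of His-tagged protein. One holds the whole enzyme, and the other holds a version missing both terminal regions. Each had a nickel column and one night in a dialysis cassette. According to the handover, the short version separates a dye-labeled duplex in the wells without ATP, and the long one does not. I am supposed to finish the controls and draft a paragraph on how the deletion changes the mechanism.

All I really know is that nobody pipetted ATP into those wells. The short protein could have held on to nucleotide from the cells. I am tempted to dismiss that because both tubes had the same dialysis, but that assumes both proteins let go equally easily.

I will begin by reading A260/A280 against the cassette buffer. If the short one is near 1 and the long one near 0.6, something extra is probably there. I will set some aside and dialyze the rest through fresh changes until the ratio stops falling, hopefully around 0.6. A stubbornly high value means I should look for nucleic acid.

After checking the protein on a gel, I need four reactions at one enzyme concentration: saved and redialyzed material, each with and without ATP. If the redialyzed material now needs ATP, carryover is my best explanation, although I will not have identified the molecule. If it is dead either way, I probably damaged it. If it still works unaided, I will turn to nucleases and passive melting. The mechanism paragraph can wait.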